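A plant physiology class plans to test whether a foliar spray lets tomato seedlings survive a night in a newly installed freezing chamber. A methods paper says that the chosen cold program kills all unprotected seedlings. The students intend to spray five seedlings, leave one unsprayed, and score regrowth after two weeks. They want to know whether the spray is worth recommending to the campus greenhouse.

**1. Suppose three sprayed seedlings regrow and the unsprayed one dies. Why is a recommendation premature?**

The result persuades only if unsprayed survival is close to zero in this chamber. Imagine that it is really one half, that seedlings respond independently and that the spray does nothing. The unsprayed plant dies half the time, and three or more of five sprayed plants live half the time. One class in four would get a result at least this promising from a useless spray.

**2. Doesn't the methods paper settle what happens to unsprayed plants?**

That depends on how many faced comparable conditions. When all n such plants die, survival could still be as high as 1 − 0.05^(1/n), the one-sided 95% upper confidence limit. This is 95% for one plant and about 10% for thirty.

A claim of total lethality is known to fail in a different system: some untreated African green monkeys survive a Nipah virus challenge reported to kill them all. How often such claims fail for freezing stress is not established, but the same probability argument governs any survival trial. Many recent, consistent deaths of unsprayed seedlings in this chamber would justify a small control group. A new chamber has no such record.

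**3. What should the students do, in order?**

First, they should write down plausible unsprayed survival rates, including substantial ones such as one half, and the improvement they want to detect. Second, they should run a power calculation for two proportions across those rates and choose group sizes that still work when some controls live. This is the step that most changes the design.

Third, they should assign seedlings at random, freeze both groups together, and score them by the same regrowth rule on the same day. Fourth, they should compare unsprayed survival with the published zero. A single fully exposed survivor shows that the program does not kill everything here.

Finally, they should estimate sprayed minus unsprayed survival, with a confidence interval, and recommend the spray if that comparison shows a benefit.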